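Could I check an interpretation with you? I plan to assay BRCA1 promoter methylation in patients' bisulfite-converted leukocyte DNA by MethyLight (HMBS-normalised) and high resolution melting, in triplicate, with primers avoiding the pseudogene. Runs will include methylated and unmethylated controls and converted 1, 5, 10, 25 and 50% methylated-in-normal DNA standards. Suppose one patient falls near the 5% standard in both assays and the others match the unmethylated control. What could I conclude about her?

Let's follow one BRCA1 promoter molecule from her blood. While the tube waits, its leukocyte may change gene expression or begin dying, but CpG methylation is a stable covalent mark, and ordinary handling will neither write nor erase it appreciably. After extraction, our molecule is denatured and sits in bisulfite, where its unmethylated cytosines become uracils and its methylated ones survive. Many neighbours break, but the survivors now carry their original state as sequence.

Could our molecule escape conversion and pose as methylated? We would need substantial failure across several sites, peculiar to her sample, to mimic 5% in both assays. With the unmethylated control and other patients negative, and a melt profile resembling the standard, that is unlikely. Because both assays can share one conversion, a fresh conversion is a useful confirmation.

Next our molecule enters PCR, where a methylated, GC-richer template may copy at a different rate from its unmethylated neighbour. That bias can be large, but the molecules in our converted standards face the same competition. Reading her against those standards largely cancels it, and agreement between two different readouts adds reassurance.

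So we can conclude that she has low-level BRCA1 promoter methylation in leukocyte DNA, at roughly 5% of alleles, or about 10% of cells if each affected cell has one methylated copy. This is consistent with mosaic constitutional methylation. Showing that it extends beyond blood would take another normal tissue, such as a buccal sample, and the result alone does not establish inheritance or that it caused a cancer.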